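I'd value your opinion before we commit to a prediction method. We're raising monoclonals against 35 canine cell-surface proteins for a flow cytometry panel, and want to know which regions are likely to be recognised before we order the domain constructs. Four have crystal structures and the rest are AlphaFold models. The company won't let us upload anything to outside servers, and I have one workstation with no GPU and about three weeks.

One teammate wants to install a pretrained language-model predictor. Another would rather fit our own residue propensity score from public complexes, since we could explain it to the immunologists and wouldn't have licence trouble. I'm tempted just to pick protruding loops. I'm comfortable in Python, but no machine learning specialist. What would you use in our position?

I'd order whole ectodomains wherever possible and use your protrusion idea to rank domains, since predictors are too unreliable to justify discarding much surface.

1. Set boundaries using topology, pLDDT (above about 70) and AlphaFold's predicted aligned error. Keep domains intact, because antibodies against isolated loops often fail in flow.

2. Favour exposed, membrane-distal patches that differ from the immunised host's orthologue, avoiding glycosylation sites and partner interfaces. FreeSASA and alignments will cover this within days.

3. Express in mammalian cells and screen on transfected cells to select for native recognition.

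For large proteins you must split, BepiPred 3.0 gives a useful second opinion and runs on a CPU, but check its commercial licence first. I'd skip fitting propensities, which usually add little beyond exposure.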